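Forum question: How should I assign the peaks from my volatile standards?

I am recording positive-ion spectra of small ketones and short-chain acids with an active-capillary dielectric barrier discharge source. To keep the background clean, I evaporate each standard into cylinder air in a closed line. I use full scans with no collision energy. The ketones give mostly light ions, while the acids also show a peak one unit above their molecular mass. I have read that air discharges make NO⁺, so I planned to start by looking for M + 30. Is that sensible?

Best answer: Start with fragments of the protonated molecule, MH⁺. Air with only a few ppm of water does give NO⁺ and O₂⁺•, but the dominant reagent ion can be m/z 29, probably N₂H⁺. Ionisation is then still mainly proton transfer, but far more energetic.

The energy released is the analyte's proton affinity minus that of the molecule giving up the proton. Small ketones are about 810–840 kJ/mol, N₂ is 494 and water is 691. N₂H⁺ therefore releases roughly 320–350 kJ/mol, against 120–150 for H₃O⁺. That can break up ketones almost completely without collision energy. Short-chain acids fragment too, but keep more MH⁺.

1. Scan a blank from about m/z 10. Ions at 29, 30 and 32 indicate dry chemistry, while water clusters at 37 and 55 indicate humid chemistry. With sample present, 55 can also be a fragment.
2. For molecular masses or quantitation, bubble about three quarters of the inlet flow through pure water, wait at least eight minutes and hold humidity constant. Expect mainly MH⁺ and its hydrate.
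3. Return to dry gas at the same source settings and let the reagent ions stabilise. Total signal may drop more than tenfold, but the fragments can distinguish isomers. Keep separate references for each mode.
4. Compare the dry scan with collision-induced dissociation of MH⁺ made in humid gas, starting near 20 V in argon. Shared major fragments and weak radical-cation markers, such as 58, support dissociative protonation.
5. React m/z 29 with CO₂ in the collision cell at zero collision energy. CO₂ accepts a proton from N₂H⁺ but not from HCO⁺, so a product at 45 supports N₂H⁺ without excluding some HCO⁺.

The mechanism is inferred from limited evidence, and some fragments probably form by other routes. Repeat these checks for other compound classes, intermediate humidity or different interface voltages.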